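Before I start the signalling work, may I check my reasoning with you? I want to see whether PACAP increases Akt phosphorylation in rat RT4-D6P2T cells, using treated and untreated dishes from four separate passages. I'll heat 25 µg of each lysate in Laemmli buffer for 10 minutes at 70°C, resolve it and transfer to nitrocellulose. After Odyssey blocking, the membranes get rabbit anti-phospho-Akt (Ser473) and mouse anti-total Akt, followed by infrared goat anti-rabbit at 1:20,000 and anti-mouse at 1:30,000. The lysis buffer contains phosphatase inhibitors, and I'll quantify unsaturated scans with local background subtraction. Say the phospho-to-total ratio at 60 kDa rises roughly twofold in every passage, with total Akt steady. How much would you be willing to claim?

If this result turned out wrong despite steady total Akt and unsaturated scans, I would look for signal at 60 kDa that wasn't Akt. Direct binding of a secondary antibody to a lysate protein could supply that, and local background subtraction wouldn't remove a discrete band.

The usual culprit is endogenous IgG heavy chain, since anti-mouse antibodies can recognise rat IgG. But this is a cultured Schwann cell line that makes no immunoglobulin, washing leaves little bovine IgG from the serum, and heavy chain runs nearer 50 kDa. At these dilutions I would expect other direct binding to be faint. To create the result, it would also have to appear in the anti-rabbit channel, comigrate with Akt and rise with PACAP by about as much as the entire basal phospho-Akt signal, in every passage. A constant background there would shrink the fold change, so I can dismiss this explanation.

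I would be willing to claim that PACAP increases Akt Ser473 phosphorylation roughly twofold in RT4-D6P2T cells at the dose and time tested, without a detectable change in total Akt. The receptor and upstream pathway are questions for later experiments, and I would run this one as planned.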